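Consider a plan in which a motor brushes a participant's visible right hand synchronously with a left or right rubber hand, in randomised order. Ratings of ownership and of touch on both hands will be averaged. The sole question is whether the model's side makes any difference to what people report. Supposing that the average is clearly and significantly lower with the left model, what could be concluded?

An experimenter's expectations might influence the stroking, but here a motor delivers it.

A subtler matter is that two responses are folded into one. When just one of them shifts, its steady partner draws the combined difference toward zero. That may well happen here, because a wrong-sided hand can lower ownership while people go on feeling touch in both places. Pooling can therefore make a real effect of side go undetected.

In the supposed result, however, the effect has been detected, and the question concerns only its existence. An unchanged rating cannot manufacture a difference: if the average moves, at least one of its ingredients has moved. Conclude that side affects the reported experience, and present the planned paired comparison of averages with its confidence interval. No rescoring is needed to answer this question.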